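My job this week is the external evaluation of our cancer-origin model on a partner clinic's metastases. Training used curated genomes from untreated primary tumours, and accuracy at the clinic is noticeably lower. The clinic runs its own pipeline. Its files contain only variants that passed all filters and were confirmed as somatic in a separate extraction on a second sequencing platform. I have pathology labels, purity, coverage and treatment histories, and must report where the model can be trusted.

I should run a standard external validation, broken down by cancer type and sample characteristics.

A change of pipeline does remind me that unfiltered output can contain one context-specific artefact responsible for most of a collapse. With such files, I would delete that class of failed calls alone and measure the recovery. Here, however, every variant has passed filtering and been independently confirmed. There are no failed calls in the input, and deleting a prominent class would discard real mutations. Missed variants and different biology remain plausible, so I'll work through the usual steps.

1. I'll verify sample identifiers, genome build and feature construction, then map the clinic's diagnoses to our labels. Types absent from training will be listed separately.
2. I'll freeze the model and score every eligible tumour, averaging repeated predictions if it samples mutations. Patients with several biopsies will count once.
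3. I'll calculate overall accuracy and recall for each type, with confidence intervals, and inspect which types get confused.
4. I'll weight our internal recall for each type by that type's proportion at the clinic and sum the results. This tells me what accuracy to expect from case mix alone.
5. I'll examine errors by purity, coverage and mutation count. Requiring confirmation can lose real variants present in few reads, leaving some tumours with little information.
6. I'll compare treated and untreated patients within types, since some therapies leave real mutations that our training tumours lack. These comparisons can suggest causes but won't prove them.
7. I'll report which groups meet our accuracy requirement and which are too small to judge.

If well-covered, high-purity metastases still perform poorly, I'll propose broadening the training set and evaluating the revised model on new patients.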